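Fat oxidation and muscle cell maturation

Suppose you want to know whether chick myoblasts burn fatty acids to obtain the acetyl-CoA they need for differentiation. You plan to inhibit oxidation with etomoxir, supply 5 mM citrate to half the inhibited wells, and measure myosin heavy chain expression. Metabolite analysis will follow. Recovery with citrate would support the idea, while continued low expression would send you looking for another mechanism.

First find out what citrate does to myoblasts that receive no inhibitor. In mouse airway cultures, 5 mM citrate or acetate lowers differentiation transcripts by itself, even after pH correction. The supplements may feed back on fat oxidation, or they may stress cells in some unrelated way. A similar effect in muscle could conceal a rescue, however much acetyl-CoA rose. Outcomes depend on the laboratory and system, and acetate does offset lost fat oxidation in endothelial cells, so myoblasts need their own test.

Collect a day 0 sample, then run vehicle, citrate, etomoxir and the combination in at least three independent cultures, matching pH and sodium. Read myosin expression before analysing metabolites. If citrate alone lowers it, try smaller doses, which may or may not supply enough acetyl-CoA. Repeat the rescue at one that leaves differentiation intact, and then verify replenishment under etomoxir.

Next, ask whether restricting cytosolic acetyl-CoA mimics the defect while fat oxidation continues. From the switch to differentiation medium, inhibit the citrate carrier SLC25A1 and ATP citrate lyase in separate wells. Tentative doses are 2 mM benzenetricarboxylate and 60 µM SB204990, respectively. Score when control myotubes mature, the equivalent of about day 10 in airway cultures.

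These two drugs can leave mouse airway ciliation unchanged, whereas knockdown of either target, or the lyase inhibitor BMS-303141, reduces it in human cultures. Before believing a negative, therefore, verify depletion, for instance by histone acetylation, and try knockdown or BMS-303141. Normal differentiation in depleted cells weighs against a cytosolic shortage. Poor differentiation fits one, without proving that etomoxir works that way.

For these myoblasts, add the citrate-only wells now, and let a failed rescue count against the hypothesis only at a dose that both spares myosin expression and restores acetyl-CoA.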